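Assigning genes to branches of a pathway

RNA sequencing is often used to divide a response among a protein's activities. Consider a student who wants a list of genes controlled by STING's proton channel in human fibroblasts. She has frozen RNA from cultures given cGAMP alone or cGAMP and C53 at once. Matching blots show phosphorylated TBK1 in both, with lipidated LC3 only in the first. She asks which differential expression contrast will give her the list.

No contrast among these samples isolates the channel. When present from the outset, C53 can keep STING from reaching the Golgi, leaving it in puncta that nevertheless activate TBK1. Her blots therefore fit a transport failure as well as a channel block, and any gene that changes inherits the ambiguity. Pretreatment is no remedy, since C53 alone produces similar puncta.

She needs new cultures in which the inhibitor follows the agonist. An imaging time course should identify when Golgi-overlapping STING divided by total STING peaks, ahead of LC3 puncta. In fibroblasts, this is generally between 30 and 60 minutes. She should apply cGAMP in digitonin buffer for 5–10 minutes, return to plain medium, and supply C53 from the peak onward. By two hours, lipidation has saturated and C53 will not undo it.

Before sequencing, she should verify on confocal coverslips that STING reaches the Golgi and moves on. Experience with the transport block varies among groups, so she should inspect co-treated cells too. Comparing delayed C53 with cGAMP alone, allowing for C53-only effects, then yields candidate channel-dependent genes.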